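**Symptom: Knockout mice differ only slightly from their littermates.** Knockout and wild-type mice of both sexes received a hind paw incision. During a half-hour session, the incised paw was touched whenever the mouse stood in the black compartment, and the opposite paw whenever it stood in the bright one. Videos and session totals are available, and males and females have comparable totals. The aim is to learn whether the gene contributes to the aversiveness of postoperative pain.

**Action:** Check that wild types of each sex actually developed avoidance. Limited evidence suggests that females can fail where males succeed, even with comparable totals, which would dilute a genotype effect by about half.

For each wild type, subtract percent time in light during the first five minutes from that during the last five. Within each sex, look for overall dark preference, a positive mean shift with its confidence interval, and mostly rising individuals. Compare genotypes' shifts wherever this holds. Report a failing sex as inconclusive, and combine sexes only if both pass and behave alike.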